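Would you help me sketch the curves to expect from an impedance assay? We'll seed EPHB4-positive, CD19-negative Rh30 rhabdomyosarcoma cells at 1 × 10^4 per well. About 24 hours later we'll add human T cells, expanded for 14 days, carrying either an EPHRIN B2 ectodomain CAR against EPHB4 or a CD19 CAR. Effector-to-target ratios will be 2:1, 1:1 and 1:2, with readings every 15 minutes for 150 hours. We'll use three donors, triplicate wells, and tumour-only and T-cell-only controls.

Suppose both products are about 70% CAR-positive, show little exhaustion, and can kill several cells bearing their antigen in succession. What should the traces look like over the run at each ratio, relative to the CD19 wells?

Impedance killing assays rely on targets that adhere and insulate the electrodes, and on effectors that contribute little signal. Rh30 cells and T cells fit that pattern, and your T-cell-only wells will show the small background.

The unusual feature is the ligand, since ephrin B2 could signal through EPHB4 and alter tumour growth or attachment. To offset killing, though, it would need an enormous effect. Rh30 cells double in roughly a day or two, while even at 1:2 you add about 3,500 CAR-positive cells per 10,000 seeded targets, each able to kill repeatedly within hours of contact and then divide. The cell receiving the ligand signal is also the one being attacked. Ephrin-induced rounding might contribute to an early dip, but is unlikely to explain days of signal loss.

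The long run could also affect your comparator. Confluence, medium depletion and some donor-dependent alloreactivity may flatten or lower the CD19 traces late, so the first 72 hours or so after addition will give the cleanest comparison.

Sketch all tumour-containing wells rising together for 24 hours, with a brief disturbance at addition. The CD19 curves should keep rising to a plateau, near or somewhat below tumour-only wells. As rough timings, the EPHB4 curve at 2:1 should separate within hours and approach background in one to two days, with 1:1 following over two to three days. At 1:2, expect an initial rise or shoulder and then a slower decline, possibly incomplete. All three should finish well below their CD19 counterparts, with any regrowth most likely at 1:2.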